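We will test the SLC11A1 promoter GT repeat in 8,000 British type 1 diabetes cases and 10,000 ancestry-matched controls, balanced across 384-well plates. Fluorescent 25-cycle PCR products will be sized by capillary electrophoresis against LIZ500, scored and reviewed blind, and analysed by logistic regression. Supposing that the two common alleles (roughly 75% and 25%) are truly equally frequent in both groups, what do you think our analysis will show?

The obvious expectation is no association, with a per-allele odds ratio close to 1. You will have about 16,000 case chromosomes and 20,000 control chromosomes. At frequencies of 75% and 25%, the standard error of the difference in allele frequency is roughly 0.46 percentage points, and that of the log odds ratio is roughly 0.025. The 95% confidence interval should therefore extend about 5% either side of the estimated odds ratio.

Genotyping error is the thing that might undo this. GT repeats produce stutter peaks during PCR, and alleles one repeat apart differ by only two bases, so some heterozygotes could be called as homozygotes or the reverse. In a study this large, a systematic difference of about one percentage point between groups could reach nominal significance.

To create an association, however, the errors would have to differ between cases and controls. Your design closes the likely routes. Balancing the plates spreads PCR batch effects and electrophoresis drift across both groups, and blind scoring prevents disease status from influencing ambiguous calls. The internal LIZ500 standard allows two-base differences to be sized reliably, while the modest cycle number limits stutter. Any remaining errors should shift both groups' frequencies alike. Such errors can slightly weaken a real association, but under your supposition there is none to weaken. Ancestry matching likewise guards against a difference arising from population structure.

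The straightforward expectation holds. You should see nearly identical allele frequencies, usually within one percentage point of each other, and an odds ratio near 1.00 with a confidence interval of roughly 0.95 to 1.05, shifted a little by sampling. There remains the usual one-in-twenty chance of P falling below 0.05. The likely result is a precise null that argues against anything more than a very small effect of these alleles on type 1 diabetes risk.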